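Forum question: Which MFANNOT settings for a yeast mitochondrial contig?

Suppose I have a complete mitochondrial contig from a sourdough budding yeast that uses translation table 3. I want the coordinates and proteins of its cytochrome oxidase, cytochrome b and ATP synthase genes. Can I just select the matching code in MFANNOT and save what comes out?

Best answer: Check first, as table 3 can produce misplaced AUA starts. Its reading of AUA as methionine is the leading explanation, with the calls perhaps being wrong because these mitochondria rarely initiate there, though some bad ends could be start or intron errors common to either table.

Run your contig and the curated Saccharomyces cerevisiae reference under tables 3 and 4, and compare unedited starts with curated homologs. If table 3 agrees, keep it. If table 4 turns AUA calls into the conserved AUGs, begin with its coordinates and translate them separately using table 3.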